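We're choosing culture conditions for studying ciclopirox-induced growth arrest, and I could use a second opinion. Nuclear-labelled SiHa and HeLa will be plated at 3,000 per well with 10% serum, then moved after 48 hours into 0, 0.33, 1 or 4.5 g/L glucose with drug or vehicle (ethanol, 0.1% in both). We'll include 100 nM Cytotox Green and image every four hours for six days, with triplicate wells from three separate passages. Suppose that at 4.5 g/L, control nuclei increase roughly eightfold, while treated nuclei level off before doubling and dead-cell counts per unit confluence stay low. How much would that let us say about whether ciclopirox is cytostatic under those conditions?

A flat cell count can mean either that division has stopped or that death balances it. Live imaging with a membrane-impermeant DNA dye separates these best in adherent monolayers, where nuclei can be resolved, dying cells remain in view long enough to stain, and confluence roughly tracks cell number. SiHa and HeLa suit the first two requirements well, but the third deserves examination under an iron chelator such as ciclopirox.

Arrested cells often enlarge, which would lower dead-cell counts per unit confluence. A rough twofold or threefold increase in area would understate death per cell by the same factor. However, an eightfold rise in six days corresponds to three doublings, and cancelling that growth would require about a third of the population to die each day. Cumulative deaths would soon rival the number of living cells, which modest spreading could not make look low. The plateau itself comes from nuclear counts, so it is independent of cell area, and those counts also allow death to be expressed per cell.

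Dead cells might also detach or lose their signal before being counted. To change the interpretation, most would have to escape detection despite continuous dye exposure and imaging every four hours. In undisturbed wells, dying cells generally stay nearby and eventually become permeable, so some undercounting is plausible but concealment on that scale is unlikely.

The result would therefore be good evidence that ciclopirox is predominantly cytostatic at the tested dose in 4.5 g/L glucose over six days, in each line showing that pattern. That makes this a sensible condition for studying growth arrest. Whether the arrest is reversible would need a washout and regrowth test, and the lower-glucose conditions must be read from their own curves, since iron chelation can impair respiration and make survival more dependent on glucose.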